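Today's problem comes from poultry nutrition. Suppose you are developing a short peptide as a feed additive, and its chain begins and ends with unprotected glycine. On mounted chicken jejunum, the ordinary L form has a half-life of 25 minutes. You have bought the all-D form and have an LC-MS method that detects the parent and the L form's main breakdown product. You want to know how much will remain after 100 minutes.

Plan around a half-life just twice the one you already know, and widen your fragment search. You might expect a mirror-image peptide to escape digestion altogether. But glycine is its own mirror image, and its D neighbors do not reliably shield it from enzymes that work on chain ends.

So take 50 minutes. Survival is one half raised to the number of half-lives elapsed, and two half-lives leave a quarter. If your guess is off twofold either way, you have between about 6% and 50%. Your standards should reach from around a hundredth of the dose to beyond the full dose.

Now, why widen the search? Changing the residues can change which end is trimmed faster. Your familiar product might barely appear while another builds up, so measure both singly trimmed products and the one cut at both ends.

Support for the factor of two is thin, and laboratories do not all agree. Test it with five or six early samples, plot log concentration using natural logs, and, if the line is straight, divide −0.693 by its slope.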